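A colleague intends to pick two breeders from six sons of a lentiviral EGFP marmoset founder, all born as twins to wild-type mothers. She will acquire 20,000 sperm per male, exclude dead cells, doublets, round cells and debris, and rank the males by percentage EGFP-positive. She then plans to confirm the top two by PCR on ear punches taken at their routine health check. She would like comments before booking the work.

Both stages of this plan can approve the same wrong animal. Even with those gates, a non-carrier whose twin is transgenic can have around a third of his sperm called positive. A low score is no grounds for rejection either, since founders below a tenth can father transgenic offspring. The ear punch would then seem to confirm the mistake, because untreated skin contains the twin's cells. Switching to blood would not help, as marmoset twins share blood stem cells before birth.

The ranking should be replaced with transgene PCR on sperm DNA from all six males. Each run should contain a host-gene control, wild-type DNA and dilutions of carrier DNA.

The ear punches should go into fibroblast culture. She should freeze and thaw the cells, grow them for at least 5 more days, and only then amplify the transgene and beta-actin. In offspring of crosses like these, she can expect the treatment to eliminate roughly a third of the initial positive calls.

I recommend booking the revised work and drawing both breeders from the males that pass both PCRs.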